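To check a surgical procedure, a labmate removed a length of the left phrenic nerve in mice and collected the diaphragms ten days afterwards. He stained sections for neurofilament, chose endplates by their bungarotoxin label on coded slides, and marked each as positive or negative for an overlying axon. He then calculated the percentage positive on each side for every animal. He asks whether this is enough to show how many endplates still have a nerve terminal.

Broken neurofilament still stains for as long as it remains over an endplate. That can inflate positive counts within hours of antibody and complement injury, when terminals need judging by their continuity. These diaphragms, however, were taken ten days after the nerve was cut, and severed terminals in ordinary mice are cleared within a few days. Leftover pieces will therefore not be mistaken for surviving endings.

His count is appropriate. He should keep 100 × positive / total endplates and compare operated with unoperated sides, paired within each mouse.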